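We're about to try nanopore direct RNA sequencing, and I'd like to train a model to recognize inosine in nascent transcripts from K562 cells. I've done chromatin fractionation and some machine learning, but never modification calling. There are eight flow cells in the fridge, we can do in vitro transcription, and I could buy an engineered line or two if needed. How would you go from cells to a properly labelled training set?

I'd train on synthetic RNA with inosine at known positions, then fine-tune on chromatin RNA using Illumina editing fractions. Most cellular sites are only partly edited, so labelling every read at a known site as positive would mostly teach the model adenosine.

Buy an ADAR1/ADAR2 double knockout with its matched K562 parent. ADAR2 can sustain substantial intronic Alu editing in an ADAR1 knockout, so using that as your negative risks labelling real inosines as adenosine. How much survives varies and may be small in K562, so check any knockout by Illumina: intronic A-to-G clusters should be no commoner than C-to-T or G-to-A ones. If a double knockout is unavailable, use unmodified IVT RNA from chromatin cDNA as your negative. For positives, splint-ligate inosine-containing oligos into longer RNAs, with identical adenosine controls, covering your commonest editing contexts. Transcription with ITP puts inosine at G positions, so it's only supplementary training material.

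Start with 20 to 50 million cells per replicate, fractionate with alpha-amanitin present, and check intron enrichment by qPCR. Treat with DNase, deplete rRNA, and save some for stranded Illumina sequencing at about 100 million read pairs. Tail the rest with E. coli poly(A) polymerase, since most nascent RNA lacks the tail the adapter needs, aiming for 300 to 500 ng per library.

Check that your flow cells match the RNA004 kit and count their pores. I'd use two for parental RNA, two for the double knockout, one each for synthetic inosine, synthetic adenosine and IVT RNA, and keep one spare. Run one parental library first and try Dorado's inosine model, which gives you a baseline and shows whether intronic coverage is adequate.

Label sites with at least 30 Illumina reads, reproducible editing, no K562 genomic variant and no editing in the double knockout. Don't apply that last filter to IVT RNA from parental cDNA, which carries G wherever the original had inosine. Keep the POD5 files, align signal with Remora or f5c, and retain reads with A-to-G miscalls. Use multiple-instance learning so that predictions across each site's reads match its editing fraction, and include unedited parental sites so the model can't simply learn the sample.

Hold out whole chromosomes and one replicate, removing near-identical Alus from the test set. Genomic A/G SNPs make a useful final test of whether it distinguishes inosine from guanosine.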